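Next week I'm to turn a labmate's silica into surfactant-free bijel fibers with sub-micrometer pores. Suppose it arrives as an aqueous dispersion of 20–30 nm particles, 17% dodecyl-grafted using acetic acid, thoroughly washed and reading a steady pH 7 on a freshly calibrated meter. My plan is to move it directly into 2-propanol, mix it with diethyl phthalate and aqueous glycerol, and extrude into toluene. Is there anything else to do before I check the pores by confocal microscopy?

The thing to watch with this kind of silica is the acidity left after grafting. Three water washes ordinarily leave it around pH 3, and sending it into alcohol in that condition gives coarse, uneven fibers. That is when 0.1 M NaOH is needed, to reach pH 8 for 13% grafting or pH 7 for 17%.

My dispersion is 17% grafted and already reads pH 7. That is the pairing I would be aiming for, so there is nothing to correct. If it were 13% grafted, the same reading would leave central pores several micrometers across, and I would go up to 8. For this batch, the ordinary procedure is right.

First, I'll centrifuge the dispersion, discard the water and redisperse the particles in 2-propanol. I'll do that a second time and finish at 30–40 wt% solids.

Second, I'll make up the precursor with 16 wt% particles. The liquids should be near the critical composition, which by volume is 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol, the glycerol solution being 30 wt%. I must remember that the particle stock supplies some of that alcohol.

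Third, I'll extrude into toluene and set a few fibers aside for the microscope. For those alone, I'll swap the toluene for hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide and Nile Red, since they can disintegrate in untreated hexane.

Fourth, I'll record pore sizes along the whole distance from the center to the edge. Looking only at the outside could make me miss a coarse core. I expect a sub-micrometer network with aligned water cavities running through it. Those cavities are normal for this pairing and would not mean the preparation had gone wrong.

I'll add no NaOH and take the dispersion straight into 2-propanol as planned.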